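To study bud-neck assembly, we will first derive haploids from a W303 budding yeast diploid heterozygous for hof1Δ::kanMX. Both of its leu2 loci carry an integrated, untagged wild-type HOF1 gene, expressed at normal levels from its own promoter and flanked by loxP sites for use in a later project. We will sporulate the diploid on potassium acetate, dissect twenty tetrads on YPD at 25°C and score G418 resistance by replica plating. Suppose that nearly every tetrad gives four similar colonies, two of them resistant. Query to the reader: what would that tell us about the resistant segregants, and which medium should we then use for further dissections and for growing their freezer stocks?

Two resistant colonies in each tetrad is what a single heterozygous kanMX marker should give, and four similar colonies would mean that inheriting it carries no obvious cost at 25°C. The meaning of that depends on what else the spores inherit. Because both leu2 loci carry HOF1, every spore receives a wild-type copy, however leu2 assorts relative to the deletion. Your resistant segregants would therefore lack the native gene but still make Hof1.

Could they lose that cover? The loxP sites would allow efficient excision if Cre were present, but nothing you describe supplies it. Spontaneous recombination between two 34-base-pair repeats is far too rare to affect whole colonies across twenty tetrads, and neither sporulation nor growth on YPD activates the sites. The copy is integrated, so it needs no selection to maintain it, as a plasmid would.

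I also considered whether healthy growth might conceal suppressors. Cytokinesis mutants can be sick enough for faster-growing variants to take over, which can justify gentler culture conditions. Here, though, the protein is untagged and expressed at normal levels from its own promoter, so there should be no defect to select against. Uniform colonies in nearly every tetrad fit straightforward complementation much better than independent suppression events. Nor would changing the carbon source protect HOF1 expression, since this is not a glucose-repressed construct. An occasional missing colony is ordinary in dissections.

The resistant segregants would almost certainly be hof1Δ::kanMX haploids complemented by HOF1 at leu2, so their normal growth would tell you nothing about how cells fare without Hof1. Keep using YPD at 25°C, both for further dissections and for growing the freezer stocks.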